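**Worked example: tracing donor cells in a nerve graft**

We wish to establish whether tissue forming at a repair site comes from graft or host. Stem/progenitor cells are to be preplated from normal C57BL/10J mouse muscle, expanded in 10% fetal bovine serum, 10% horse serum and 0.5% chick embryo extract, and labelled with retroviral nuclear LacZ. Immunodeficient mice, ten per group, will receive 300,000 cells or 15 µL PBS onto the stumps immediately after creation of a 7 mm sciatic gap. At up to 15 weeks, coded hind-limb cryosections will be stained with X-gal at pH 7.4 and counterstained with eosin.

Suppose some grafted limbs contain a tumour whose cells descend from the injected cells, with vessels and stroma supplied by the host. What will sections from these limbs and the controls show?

Your expansion medium and retrovirus can both do more than intended, since prolonged growth selects fast-dividing variants and integration can disturb growth genes. The stock might therefore contain transformed cells before injection. That would matter if you blamed the injured nerve for causing the tumour, but you are asking only whose cells formed it. Donor descendants inherit LacZ whenever they transformed.

X-gal can also reveal host lysosomal β-galactosidase, especially in macrophages around damaged nerve. That enzyme prefers acidic conditions and gives cytoplasmic staining, so at pH 7.4 it is unlikely to mimic a mass of blue nuclei. The PBS limbs will show the background from injury.

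The retroviral label may also be silenced in some descendants over 15 weeks, and some injected cells may never have carried it. Patchiness is plausible, but losing the answer would require essentially the whole tumour to be negative. That is possible for an individual clone, though not the likeliest outcome from a well-labelled stock. It does mean that an unstained cell alone is not proof of host origin.

You should see tumours containing many blue nuclei against pink eosin, probably with some unstained patches. Host vessels and stroma will run through them as pink structures without blue nuclei. Grafted limbs without tumours may retain blue donor cells around the repair, while PBS limbs should show pink stumps and scar tissue, with no tumour or specific nuclear staining. That pattern identifies a donor-derived tumour with host support.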